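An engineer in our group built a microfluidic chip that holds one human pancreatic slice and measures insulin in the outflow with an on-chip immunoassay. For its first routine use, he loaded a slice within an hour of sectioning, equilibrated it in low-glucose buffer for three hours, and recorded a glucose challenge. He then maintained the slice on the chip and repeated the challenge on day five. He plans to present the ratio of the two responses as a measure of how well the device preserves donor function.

The weak point is the timing of the first recording. For a while after sectioning, human slices release less insulin in response to glucose, probably because of transient stress. That state belongs to the tissue, so changing the instrument does not remove it, and three hours of equilibration is unlikely to be enough. His ratio therefore mixes recovery from cutting with any deterioration on the chip. It could suggest perfect preservation even while function is being lost.

He should repeat the experiment with slices first cultured for about 24 hours with a good oxygen supply. A workable arrangement is up to three slices in 1 mL of medium with protease inhibitors, in a coated 35 mm gas-permeable dish at 30 °C, with fresh medium every 8–12 hours. He can then load, equilibrate and challenge as before. Each trace should be divided by its own basal mean before he compares areas within a donor.

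The existing recording cannot be rescaled. Since the case for recovery comes from limited work with conventional perifusion, he should also compare unrested and rested neighboring slices on his device.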